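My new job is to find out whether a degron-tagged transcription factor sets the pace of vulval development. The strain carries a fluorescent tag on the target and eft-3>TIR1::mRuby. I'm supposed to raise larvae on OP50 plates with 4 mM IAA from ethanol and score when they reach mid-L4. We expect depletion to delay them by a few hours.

Underfeeding could delay them too, and that bothers me. At this dose, ethanol stocks of either IAA or NAA give poorer lawns than the potassium salt, K-NAA, in water.

Do I even need 4 mM? With this receptor in larval vulval cells, 1 mM of any of them should nearly clear a reporter within an hour. I'll use 2 mL of aqueous 250 mM K-NAA in half a liter of agar at about 50°C.

My target needs its own time course, so I'll image at 0, 30, 60 and 120 minutes, subtract background, and divide by the untreated mean. I also want untreated animals with and without TIR1, since the receptor alone can remove some protein.

What if I see no delay? I couldn't trust that from one auxin. IAA and K-NAA can disagree on phenotype, and neither is dependably stronger. I'll stage a small batch on each, including untagged worms, plain plates and ethanol plates matched to the IAA.

I'm pouring 1 mM plates for that pilot, with K-NAA as my default for the full experiment.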